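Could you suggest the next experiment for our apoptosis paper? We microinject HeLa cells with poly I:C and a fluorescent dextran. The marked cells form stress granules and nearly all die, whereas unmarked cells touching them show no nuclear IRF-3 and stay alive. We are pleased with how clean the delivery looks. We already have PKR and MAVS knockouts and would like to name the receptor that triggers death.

Add TRIF and PKR/TRIF double knockouts, and compare their death times with your existing lines and wild type over 3 to 24 hours. Separately, block endosomal acidification with 20 mM ammonium chloride for six hours before injecting, checking that granules still form.

Your quiet neighbours argue against leakage, but endosomal sensing can still occur within injected cells. That signal becomes deadly once PKR shuts down translation and the caspase 8 inhibitor cFLIP disappears. Expect TRIF deletion to protect partly and double deletion fully. Until then, write only that cytoplasmic delivery induced apoptosis.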